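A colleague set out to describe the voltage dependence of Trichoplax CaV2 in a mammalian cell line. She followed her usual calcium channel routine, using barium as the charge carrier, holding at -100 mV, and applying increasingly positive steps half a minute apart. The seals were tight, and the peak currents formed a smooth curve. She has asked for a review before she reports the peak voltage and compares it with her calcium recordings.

The detail that matters is the pairing of barium with this particular channel. Trichoplax CaV2 passes less Ba2+ current with each successive pulse, although its Ca2+ current holds steady at half-minute intervals. Because her voltages rose in order, the most positive steps were also the most depleted. Such a curve can look smooth while its peak and activation midpoint probably sit too far negative. Longer waits would not rescue it, since the loss continues with a full minute at -100 mV.

She should record the curves again with a 50 ms hyperpolarization to -200 mV just before each depolarization, which prevents the loss.

Each new sweep should open with a little baseline at -100 mV, drop to -200 mV for 50 ms, and jump straight to the test potential. A 200 ms test is a reasonable first choice, provided the current peaks within it. The series should span about -50 to +80 mV. She should keep her 30 s rests at -100 mV unless repeated responses prove constant at a faster pace, as recovery from prolonged inactivation is slow too.

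The calcium curves need the same prepulse for a fair comparison. When she switches ions within a cell, starting with around 100 pA in calcium will keep voltage error modest as barium enlarges the current.

Her report should include a control in which she repeatedly steps to +10 mV in each ion, with the prepulse on and off. A graph of peak size against pulse number should show that it removes the downward trend in barium and does nothing in calcium. She should also track leak for signs of a failing seal.

This remedy is empirical, with no known mechanism or proven optimum. A decline shared by both ions, or one that resists the prepulse, would call for a different explanation.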